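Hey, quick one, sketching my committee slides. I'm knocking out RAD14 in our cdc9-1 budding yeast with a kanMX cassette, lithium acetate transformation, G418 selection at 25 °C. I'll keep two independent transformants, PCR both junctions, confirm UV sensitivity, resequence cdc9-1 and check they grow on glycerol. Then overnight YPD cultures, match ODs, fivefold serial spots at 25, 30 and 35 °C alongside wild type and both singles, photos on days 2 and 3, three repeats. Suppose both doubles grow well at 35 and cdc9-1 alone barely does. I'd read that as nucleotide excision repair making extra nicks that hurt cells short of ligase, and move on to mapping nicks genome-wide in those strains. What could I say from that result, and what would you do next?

Let's put the two sources of nicks side by side. A 12 Mb genome with Okazaki fragments of roughly 165 to 200 bases needs about 60,000 to 70,000 ligations every S phase. Without UV, nucleotide excision repair probably makes somewhere from a few to a few hundred patches per cycle. That is a rough guess, but it means deleting RAD14 removes well under one percent of the ligase workload. We would hardly expect that to turn near arrest into good growth.

Repair nicks could be unusually toxic, or Rad14 could act on unligated replication intermediates, so the idea remains possible. However, spots cannot show that. Genome-wide maps would probably be dominated by Okazaki nicks, and would also differ simply because one strain cycles while the other arrests.

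What else could give strong rescue? Resequencing excludes reversion within cdc9-1, glycerol growth excludes petites, and junction PCR with UV sensitivity confirms the knockout. None excludes a suppressor elsewhere, such as a change that stabilizes the mutant ligase or an extra copy of its chromosome. Selection at 25 °C and two transformants make that less likely, but both could inherit a variant from the same starting culture. The cassette could also alter a neighboring gene, which would happen identically in both.

For the slide, I would say that both rad14 deletion isolates suppress the temperature sensitivity of cdc9-1, with the cause still untested. I am fairly confident that simple relief of ligase workload is too small to explain it, so I would postpone mapping for two checks. First, restore RAD14 on a centromeric plasmid beside an empty vector, and see whether temperature sensitivity returns along with UV resistance. Second, in cdc9-1, replace RAD2 with a nuclease-dead allele to ask whether blocking incision also rescues. If both work, mapping becomes worthwhile. If the plasmid restores only UV resistance, we should suspect a suppressor or a cassette effect.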